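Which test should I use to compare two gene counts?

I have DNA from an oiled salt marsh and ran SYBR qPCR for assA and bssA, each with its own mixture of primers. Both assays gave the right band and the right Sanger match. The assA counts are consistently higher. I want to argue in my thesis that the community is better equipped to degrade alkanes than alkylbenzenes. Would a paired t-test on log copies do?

That test cannot tell whether you have more assA or a less specific assA assay. Each mixture may amplify a different amount of unrelated DNA, and SYBR counts it all, so the errors need not cancel. Your checks can miss a crowd of rare products of similar length.

Run unoiled sediment from the same marsh, and deep-sequence both assays' products from high, low and unoiled samples. Put adapters on all primers and preserve their ratios. Merge, filter, cluster at roughly 97% and search a general nucleotide database. Use 70% identity and coverage to the target as a starting filter, then inspect annotations and build a tree with verified assA, bssA and a pyruvate formate lyase outgroup.

Multiply each count by the proportion of its reads that are target, trying unresolved reads both ways. Does each gene still exceed background, and does assA still lead? This only probes robustness, because cleanup and reamplification distort proportions. If target reads are scarce or enrichment vanishes, redesign around confirmed marsh sequences. If the pattern holds, run your test, noting that the assays may also miss different shares of variants.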